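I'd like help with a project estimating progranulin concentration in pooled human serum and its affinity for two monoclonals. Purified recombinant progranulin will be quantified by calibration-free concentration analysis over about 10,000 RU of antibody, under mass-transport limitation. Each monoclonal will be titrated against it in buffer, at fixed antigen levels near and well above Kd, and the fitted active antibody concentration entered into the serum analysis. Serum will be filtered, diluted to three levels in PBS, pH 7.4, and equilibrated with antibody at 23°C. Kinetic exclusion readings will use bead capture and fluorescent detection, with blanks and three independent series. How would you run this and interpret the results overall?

The main question is how error travels along the calibration chain. Calibration-free analysis sets the recombinant antigen concentration, that sets the active antibody concentration, and the antibody then serves as the ruler in serum. A 20% error at the start would shift both serum progranulin and Kd by about 20% in the same direction, and replication would not reveal it.

Its likely size is modest. A surface carrying 10,000 RU favours the required transport limitation, and the calculated concentration depends on the diffusion coefficient only to the two-thirds power. A twofold error would need that coefficient to be wrong nearly threefold. With a mass and diffusion coefficient appropriate to glycosylated, elongated progranulin, a rough uncertainty of 10–30% is more plausible. Titration well above Kd then fixes the antibody concentration tightly through stoichiometry. The shared scale error largely cancels in affinity ratios between monoclonals or between buffer and serum.

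A second concern is that serum partners could mask an epitope. This would need substantial occupancy after dilution, and would appear as a Kd or dilution-corrected concentration that drifts across the three levels. There is no particular reason to expect it, and the design already tests for it.

The plan can be run as described. Calibration should use at least two flow rates, and antibody should be expressed as binding sites throughout. Serum progranulin is roughly in the low nanomolar range, so dilutions should span from well above Kd to near or below it where signal allows. The most dilute mixtures need the longest equilibration, confirmed by a later reading. Each antibody's curves should be fitted globally, with its active concentration fixed and antigen linked by dilution factor. The results should give sound estimates of accessible progranulin and of affinity in diluted serum at 23°C, reported with calibration uncertainty alongside the fitting intervals. Agreement between the monoclonals would support the concentration, although it would not test their shared calibration.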